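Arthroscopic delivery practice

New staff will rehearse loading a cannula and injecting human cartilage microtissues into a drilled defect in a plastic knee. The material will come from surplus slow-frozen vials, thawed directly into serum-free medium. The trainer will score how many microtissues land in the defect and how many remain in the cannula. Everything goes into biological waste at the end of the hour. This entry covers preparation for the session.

Direct transfer is adequate here. It matters when thawed microtissues will be cultured and fused, because it kills their surface cells and the resulting constructs keep seams low in glycosaminoglycan. That work calls for warm washes through 90%, 50% and 10% serum. These microtissues are discarded within the hour, and their score depends only on where they land.

1. Thaw the vials at 37 °C shortly before the session, so that the material is ready when trainees arrive.
2. Move the contents straight into warm serum-free medium. Surface survival has no bearing on a placement exercise.
3. Let the microtissues settle and remove excess liquid, so that everyone loads a similar suspension.
4. Count each load before injection, since the delivered and retained numbers need a starting total.
5. Label the tubes for training only, which keeps leftovers out of culture experiments.
6. Dispose of all material as human tissue waste and decontaminate the cannula and model.

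Run the session with the simple thaw as planned, and leave out the serum washes.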